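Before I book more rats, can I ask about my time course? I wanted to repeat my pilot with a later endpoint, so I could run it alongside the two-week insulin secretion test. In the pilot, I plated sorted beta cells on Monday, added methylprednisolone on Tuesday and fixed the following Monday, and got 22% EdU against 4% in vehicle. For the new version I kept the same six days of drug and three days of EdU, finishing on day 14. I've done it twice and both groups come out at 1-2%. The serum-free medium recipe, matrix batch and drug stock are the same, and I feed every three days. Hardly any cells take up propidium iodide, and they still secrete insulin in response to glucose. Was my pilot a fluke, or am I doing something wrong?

Your pilot probably wasn't a fluke. By keeping six days of drug and finishing on day 14, you moved the first dose from day 1 to day 8, which is very likely too late. Sorted adult rat beta cells in serum-free culture can lose their proliferative response to glucocorticoids by about day 6, while still excluding propidium iodide and secreting insulin. Vehicle labeling normally falls with culture age too. Start on day 1, or by day 3 at the latest, and extend treatment to reach your endpoint, since continuous exposure keeps recruiting cells for about two weeks.

Weaker EdU labeling or detection is less likely, but easy to check. Make the ascorbate or buffer additive fresh, and stain a dividing cell line alongside. If you have spare fixed wells, try Ki-67 now, because a clear drug effect there would point to the EdU step.

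The exact window may vary between labs, so I'd book just enough rats for one prep and split it three ways, each with its own vehicle and at least triplicate wells. Repeat the pilot exactly, with drug on days 1 to 7. Run the late version, with drug on days 8 to 14. Then add a group treated from day 1 through day 14. Give EdU for the last three days in each, renew the drug at every feed, and keep glucose and feeding identical.

If only the early starts work, culture age is your answer, and the continuous group is your new protocol. If the pilot schedule also fails while the staining control works, compare dose, donor age, medium glucose and plating density with the original run before using more animals. Either way, you'll want the pilot result in three independent preps eventually.

For the secretion study, treat on days 1 to 14 and label on days 11 to 14. Count total beta cells too, since labeling alone doesn't prove expansion. Measure secretion in EdU-free sister wells and normalize to cell number. Glucocorticoids can themselves suppress insulin release, so consider adding wells treated on days 1 to 7, labeled on days 4 to 7 and then washed out. Their EdU on day 14 will reflect first-week proliferation.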